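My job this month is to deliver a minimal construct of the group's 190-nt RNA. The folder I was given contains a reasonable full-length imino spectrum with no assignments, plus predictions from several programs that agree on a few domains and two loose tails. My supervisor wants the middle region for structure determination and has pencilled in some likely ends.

A quick answer could leave me with a misfolded construct, or one dozens of nucleotides longer than necessary. The programs can all agree on a stem that isn't there, and probing wouldn't settle it. If I quit at the first bad spectrum, I would also miss any shorter piece that recovers once a stranded half-helix is gone.

So I'll begin with a fresh 1D imino reference in 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K. The slight acidity should help me see noncanonical pairs. Every later sample gets those conditions.

My first batch will lose 10, 20, 30 and 40 nt from each end simultaneously, and onward until I reach the middle region. I must include any transcription-added residues in my bookkeeping.

For each spectrum I'll ask what has appeared and what has gone. A single clear newcomer is suspicious. Losing flank peaks is fine, but losing core peaks isn't. Without assignments, my working definition of core is any peak that some shorter fragment still shows where the parent does.

Then comes the part I mustn't skip. I'll swap primer partners to get uneven truncations at 10-nt intervals, deliberately going smaller than the failures, and watch for native peaks coming back.

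If adjacent constructs straddle a change, say surplus peaks in the longer and absent ones in the shorter, I'll fill that gap even though both look bad. With one end anchored, I'll build up from the shorter by single nucleotides, then see whether the anchored end can come in. Jumping by twos or threes is a false economy when a terminal residue might hold a faraway hairpin together.

The winner is the shortest with a complete core and no extras. I'll superimpose its imino NOESY on the parent's and assay function if possible, since similar iminos don't guarantee the same tertiary packing. Only then will I assign, using models compatible with the noncanonical pairs I see.

The evidence for such touchy ends is slim, confined to 3′ scanning without magnesium, so mine may prove more forgiving. And if this is really one domain, there may be no core to extract.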